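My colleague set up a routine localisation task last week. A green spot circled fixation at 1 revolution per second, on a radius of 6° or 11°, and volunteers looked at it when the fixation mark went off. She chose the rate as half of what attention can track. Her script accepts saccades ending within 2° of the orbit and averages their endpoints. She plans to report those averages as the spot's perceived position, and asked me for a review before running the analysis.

Those averages would present a likely motor error as perception, while the acceptance window would disguise its size. Saccades undershoot revolving targets well below the attentional limit. Here the spot travels at about 38 and 69°/s, so expect landings roughly a quarter and a third short. A typical saccade to the outer orbit would be rejected, leaving an unrepresentative remainder.

The essential repair is to collect data at speeds chosen from gain, the ratio of saccade amplitude to radius.

1. Express each condition as v = 2πRf, for radius R in degrees and rate f in rev/s. Predicted gain is about 0.39 + 0.56 exp(−0.010v).

2. Decide on the lowest tolerable gain g and calculate v_max = −100 ln[(g − 0.39)/0.56]. Accepting 0.85 permits about 20°/s.

3. Divide by 2πR. Her limits become 0.53 rev/s at 6° and 0.29 at 11°. A shared rate must respect the lower figure.

4. Remove the window and run a pilot with stationary spots and rates straddling each limit. Extinguish the spot as the saccade starts, to limit adaptation. Refit the gain curve with random effects for volunteers, ask whether radius still matters once linear speed is included, and move the limits accordingly. This is necessary because the constants are provisional and the evidence favouring linear speed is modest.

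5. Examine every volunteer's gain and peak velocity. Fit peak velocity = a√amplitude on stationary trials, then look for saccades to moving spots that are slow for their size.

6. Treat direction and amplitude separately. A useful benchmark, for a 12° radius at up to 0.5 rev/s, is that saccades point to the spot's position about 80 ms before their onset. At her original rate, lags would differ widely among volunteers. Allow for a directional standard deviation of roughly √[6.5² + (360f × 0.087)²] degrees.

If 1 rev/s is essential, she should consider having volunteers keep fixating and report position perceptually.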